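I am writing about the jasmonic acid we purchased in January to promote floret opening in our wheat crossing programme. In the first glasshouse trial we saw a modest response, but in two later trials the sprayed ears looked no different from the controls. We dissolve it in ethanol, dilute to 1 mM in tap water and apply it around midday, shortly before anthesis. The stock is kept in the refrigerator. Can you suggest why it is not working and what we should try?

The likeliest cause is poor uptake. Jasmonic acid is ionised in tap water, and without a wetting agent it runs off the waxy glumes. Timing may also contribute, and deterioration of the stock is less likely.

- To improve uptake, prepare the spray fresh in deionised water with 0.05 to 0.1% Tween 20, at pH 5 to 5.5 and no more than 1% ethanol. Wet the ears thoroughly or dip them for a minute.
- Treat well-watered plants early in the morning, when the spray dries more slowly. Choose ears whose central florets have yellow anthers, as immature florets respond poorly.
- Count open florets every 15 minutes for two hours, because they can open and close again within half an hour.
- Make a fresh stock in absolute ethanol and store it in tightly sealed aliquots at -20 °C.

In one trial, with about ten matched ears each, compare your present spray, old and fresh stock at 1 mM in the new formulation, and the formulation alone. This will separate an application problem from a stock problem.

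I would also include 2 mM methyl jasmonate, which penetrates more readily and is better established for opening cereal florets. Keep those plants apart, as it is volatile, and check seed set before using it on valuable crosses.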